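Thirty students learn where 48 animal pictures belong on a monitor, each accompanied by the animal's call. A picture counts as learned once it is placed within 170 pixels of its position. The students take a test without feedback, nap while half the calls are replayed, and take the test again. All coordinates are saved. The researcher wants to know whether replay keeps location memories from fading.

**1. What does a call presumably reactivate?**

It reactivates the student's own slightly wrong location, which the generous training rule left uncorrected.

**2. Why is the change in distance from the target insufficient?**

It ignores direction. A placement can swing around the target while staying equally far away, so baseline adjustment misses the movement.

**3. What should be scored?**

Compute each picture's distance between pre-nap and post-nap placements, sqrt((x2 − x1)² + (y2 − y1)²). Smaller distances for cued pictures within students indicate stabilization. Report accuracy alongside, since stable memories can be wrong.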